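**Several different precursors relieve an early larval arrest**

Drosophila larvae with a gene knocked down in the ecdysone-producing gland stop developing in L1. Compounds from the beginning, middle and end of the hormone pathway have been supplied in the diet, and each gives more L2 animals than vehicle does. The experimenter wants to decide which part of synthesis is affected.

Residual enzymes turn surplus cholesterol or 7-dehydrocholesterol into a little more hormone, often enough for most larvae to molt once despite pathway-wide impairment. Reaching L2 therefore cannot identify the faulty step.

Stage the larvae just before controls pupariate, and compare each precursor's L3 percentage with that of an effective ecdysone treatment. Suspect sterol delivery when cholesterol restores essentially normal development. Suspect a particular conversion when rescue becomes complete abruptly between consecutive compounds. Suspect many weakened steps when it builds gradually, but verify gland enzyme expression, because unequal dosing can also produce gradients.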